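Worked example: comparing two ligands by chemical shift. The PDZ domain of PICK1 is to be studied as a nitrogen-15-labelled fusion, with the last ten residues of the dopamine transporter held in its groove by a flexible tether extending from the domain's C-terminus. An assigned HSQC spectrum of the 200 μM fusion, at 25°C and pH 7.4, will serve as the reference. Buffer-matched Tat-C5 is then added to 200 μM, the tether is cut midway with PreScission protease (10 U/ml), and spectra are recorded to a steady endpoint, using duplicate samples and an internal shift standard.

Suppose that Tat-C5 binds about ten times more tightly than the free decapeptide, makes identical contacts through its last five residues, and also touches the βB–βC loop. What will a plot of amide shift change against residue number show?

An amide's chemical shift reports its local environment, so a peak moves only when that environment differs between spectra. Here the reference already has an occupied groove. Cutting the tether removes the decapeptide's high local concentration and lets Tat-C5 compete. With equal amounts of the two ligands and a tenfold affinity advantage, Tat-C5 should occupy roughly three quarters of the bound domains.

Could the cut itself change the domain and imitate binding? That would require the tether to support the fold or pack against it. This one is flexible, extends from an independently folded domain and is cut midway, so the effects should be confined to the linker and perhaps the domain's last few residues.

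The plot will therefore show its main cluster of domain changes at the βB–βC loop, where Tat-C5 makes extra contacts. The carboxylate-binding loop and much of βB and αB will change little, because they meet identical contacts in both complexes. If included, residues beside the cut and in the displaced decapeptide will also shift.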